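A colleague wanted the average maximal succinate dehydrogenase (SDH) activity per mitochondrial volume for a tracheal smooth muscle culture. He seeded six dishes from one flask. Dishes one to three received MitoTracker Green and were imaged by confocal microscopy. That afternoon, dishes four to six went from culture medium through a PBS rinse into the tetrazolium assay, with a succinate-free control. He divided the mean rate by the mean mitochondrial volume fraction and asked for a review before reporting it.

A hasty review would see MitoTracker Green beside an SDH rate and wrongly call the rate an underestimate. That concern arises when the assayed cells have themselves been loaded with dye, which can lower activity despite washing. Here the dye went into dishes one to three, and the rates came from dishes four to six. His approach is sound, and the usual workup applies.

1. Deconvolve and threshold the 0.5 µm confocal slices from the stained dishes. For each non-overlapping cell, divide mitochondrial volume by cell volume, then average the fractions.
2. Confirm the reaction conditions. The standard mixture is 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. A titration should show that succinate is saturating.
3. Use calibrated optical density at 570 nm, sampled every 15 seconds with nuclei excluded. Fit the straight portion, usually about eight minutes, and subtract the succinate-free slope.
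4. Divide the net slope per minute by the product of 26,478 M⁻¹ cm⁻¹ and the path length in centimetres. Optical slice thickness serves as path length, provided optical density scales with it on his microscope.
5. Average these rates and divide by the mean volume fraction, as he did.

The result is a ratio of population means, which suits his question about the culture. It does not show how volume and activity vary together among individual cells. His report should name the stain, since volume estimates depend on the label, and describe the value as enzyme capacity under assay conditions, since the assay does not measure ongoing respiration. He can report it without relabelling, correcting or repeating the experiment.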